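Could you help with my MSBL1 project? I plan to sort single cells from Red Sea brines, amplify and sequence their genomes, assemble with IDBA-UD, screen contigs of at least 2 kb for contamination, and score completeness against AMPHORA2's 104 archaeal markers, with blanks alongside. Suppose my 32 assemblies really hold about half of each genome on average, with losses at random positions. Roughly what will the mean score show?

The score is the fraction of the 104 markers detected. If half of a genome is retained at random, each marker has about a 50% chance of being present, giving an expectation of 52. For the mean to mislead despite clean blanks, something would have to break that proportionality.

One candidate is the marker set, since blanks cannot show whether MSBL1 lacks some markers or carries versions too divergent to recognise. These are mostly conserved housekeeping genes, however, including many ribosomal proteins, and profile searches tolerate considerable divergence. Even if ten were undetectable, the mean would fall only to about 45%. Reaching 40% would require about twenty to be missing, which is unlikely. Markers also cluster in operons and can be lost together, but under random loss this widens the scatter between cells without shifting the expectation.

Another candidate is the handling of contigs. Genes cut at contig ends may be missed or counted from a fragment, but most markers are short relative to contigs of at least 2 kb, so the net effect should be a few points. Foreign archaeal DNA sorted with a cell could escape the blanks and add markers, but it would have to survive screening in many of the 32 assemblies to move their mean appreciably.

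The mean score should therefore be close to 50%, or about 52 of 104 markers, counting each once per assembly. Individual assemblies will scatter more widely, but the average should reflect true recovery to within roughly five percentage points.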